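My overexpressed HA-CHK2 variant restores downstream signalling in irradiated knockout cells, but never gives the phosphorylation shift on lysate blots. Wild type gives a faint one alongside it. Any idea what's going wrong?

Quite possibly nothing is wrong with the variant. My best bet is that overexpression leaves only a small fraction of CHK2 phosphorylated, enough to restore signalling but too little to see as a shift. With wild type already faint, even a modest reduction would make it disappear. The variant could also be phosphorylated normally without changing mobility.

I'd measure phosphorylation directly. Collect wild type, variant and empty vector cells untreated and 30 to 60 minutes after 10 Gy, lysing cold with fresh phosphatase inhibitors or straight into hot SDS buffer. Blot for phospho-Thr68, which reports ATM input, phospho-Ser516, which reports autophosphorylation, and HA for normalisation. If signals are weak, immunoprecipitate with anti-HA from 0.5 to 1 mg of the cold lysate, using a light-chain-specific secondary because heavy chain runs just below CHK2. Check that your variant doesn't alter either epitope. If both signals rise with irradiation, you can stop chasing the shift.

The next possibility is that excess protein bypasses normal activation, since abundant CHK2 can dimerise and activate without much Thr68 phosphorylation. Ser516 signal in untreated cells would point that way. Titrate expression towards the parental line's level with less DNA or an inducible promoter, and make T68A versions of both constructs. Rescue that survives T68A only at high expression suggests a dosage artefact, while rescue by the T68A variant alone at native levels suggests a real bypass.

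Also make sure your downstream readout needs CHK2, because ATM and CHK1 can drive p53 responses and CDC25A loss without it. Irradiated empty vector cells and a kinase-dead version of your variant, such as D347A, should both fail to rescue. KAP1 Ser473 is a useful readout shortly after irradiation.

If you need the shift itself, load less protein on a 7.5% gel containing 25 to 50 µM Phos-tag, with a lambda phosphatase control to identify the unmodified band.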